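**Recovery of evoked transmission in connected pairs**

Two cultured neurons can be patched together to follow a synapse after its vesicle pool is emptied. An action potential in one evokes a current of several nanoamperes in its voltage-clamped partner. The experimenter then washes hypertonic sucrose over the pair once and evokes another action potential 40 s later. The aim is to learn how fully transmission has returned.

Most people would first divide the later peak by the earlier one and call that the fraction recovered. However, sucrose can raise postsynaptic access resistance, reducing the driving force for any large current that follows. A doubling is possible, though thinly documented, so measure it yourself.

About 100 ms before each stimulus, hyperpolarize the postsynaptic cell by 5 mV and divide that step by the peak capacitive current. Report both resistances and their ratio, compensate where stable, and preset exclusion limits.

Full recovery gives a peak ratio near 1/(1 + I × ΔR/V), where I is the first peak, ΔR the rise in uncompensated resistance R, and V the driving force. With 3.5 nA, 5 MΩ and 70 mV, that is only 0.80.

Where I × R is appreciable, test sensitivity by recalculating current magnitudes as I/(1 − I × R/V), which assumes linear conductance and ignores dendritic errors. Present uncorrected ratios as relative recovery between identically recorded groups with similar resistance changes and current sizes.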